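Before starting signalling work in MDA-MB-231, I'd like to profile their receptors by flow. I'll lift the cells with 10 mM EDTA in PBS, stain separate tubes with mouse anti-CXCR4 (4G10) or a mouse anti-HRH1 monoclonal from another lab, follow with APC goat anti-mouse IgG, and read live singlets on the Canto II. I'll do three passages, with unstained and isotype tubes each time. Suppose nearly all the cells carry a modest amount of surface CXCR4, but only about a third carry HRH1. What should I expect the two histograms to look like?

I'll start with the receptor on the attached cell. EDTA lifting leaves extracellular epitopes uncut, and live cells exclude antibody, so internal receptor goes uncounted. CXCR4 could internalise during a long, warm incubation, but prompt lifting and cold staining should keep that loss small. Washing and gating remove free antibody, dead cells and clumps, with no obvious reason to favour either receptor population.

Next, the antibody has to reach its epitope. 4G10 recognises the extracellular N-terminus of CXCR4. I'd confirm that the borrowed HRH1 antibody also binds outside, since an intracellular epitope would leave every live cell negative, though nothing here suggests that it does. Separate tubes prevent the shared secondary from mixing the two signals.

Finally, each cell's APC signal adds to its background. A modest signal can therefore overlap the isotype considerably, and a threshold could call only a minority CXCR4-positive even when nearly all carry it. That affects the percentage, but the movement of the whole peak should still show.

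On a log or biexponential axis, I'd expect CXCR4 to give one peak shifted modestly to the right of its isotype, best summarised by median fluorescence. For HRH1, I'd expect about two thirds of events to stay at the isotype position, with the remaining third forming a smaller, brighter peak of about half the area. If those cells stain dimly, that peak will merge into a right shoulder or tail, while the main peak stays roughly in place.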